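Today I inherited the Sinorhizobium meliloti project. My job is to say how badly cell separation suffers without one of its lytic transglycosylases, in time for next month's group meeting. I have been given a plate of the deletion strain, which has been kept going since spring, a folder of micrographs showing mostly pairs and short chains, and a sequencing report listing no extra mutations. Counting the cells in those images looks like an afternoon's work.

But those counts would only tell me what the strain is like after months of replating. Separation defects can fade within five or so transfers with nothing showing in the sequence. That evidence involves another enzyme in one species, so I need my own comparison.

I'll remake several independent deletions, then freeze and measure the first colonies, runts included. I'll replate them beside the parent as often as the inherited strain, five times at minimum, and compare growth and the longest chains across early and late stocks. Until then, my slide must say the original defect may have been worse.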